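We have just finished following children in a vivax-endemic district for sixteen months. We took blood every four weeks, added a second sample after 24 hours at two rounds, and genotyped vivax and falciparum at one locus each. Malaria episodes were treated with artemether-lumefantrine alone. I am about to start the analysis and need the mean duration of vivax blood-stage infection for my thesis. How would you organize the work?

Before trusting any estimate, test whether your analysis can recover long infections that you have simulated yourself. With one locus, a relapse may be indistinguishable from the infection before it, and the fitted model tends to replace sustained infections with chains of short ones. The resulting error has a direction: duration and time to relapse both come out too short, even with informative priors.

Set up the model so that you can both fit it and simulate from it. It needs an acquisition rate per genotype, a chance of detection per sample, and a Weibull duration with mean d and shape k, giving scale d/Γ(1+1/k). Vivax also needs rates of relapse and liver clearance. Use MCMC to infer these together with when each infection began and ended, allowing for treatment and lumefantrine prophylaxis. Anchor detectability on your 24-hour pairs, starting near 0.5 for vivax and 0.7 for falciparum.

Take a provisional fit and build the test around it. If it gave a month, for example, you might simulate true means from two weeks to six months, crossed with different shapes, detectabilities and relapse rates. Use your actual visit dates, leave the priors alone, and plot output against input. Should a four-month truth also return about a month, four months remains plausible. Give falciparum its own grid, expecting trouble mainly at low detectability or small k.

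For supporting evidence, count how often a genotype appears at successive visits and fit vivax without relapse. Few successive appearances and another short estimate suggest that infections really are short, though imperfect detection also fragments runs. Reanalyze at eight-week spacing to gauge sensitivity.

In the thesis, call the result a probable lower bound on mean genotype-detectable duration unless the test recovered long values. Explain that the mean may greatly exceed the upper credible limit, that relapses are probably rarer than fitted, and that these estimates cannot alone show faster clearance than falciparum. Report recurrence types as probabilities. Do not apply a fixed multiplier, since the bias is established only for one model family with constant relapse rates and detectability.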